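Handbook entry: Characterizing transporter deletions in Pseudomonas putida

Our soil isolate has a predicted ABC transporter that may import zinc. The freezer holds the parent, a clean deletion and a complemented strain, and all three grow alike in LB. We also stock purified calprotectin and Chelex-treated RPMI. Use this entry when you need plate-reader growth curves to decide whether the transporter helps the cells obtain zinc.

Run the main series with excess manganese and no added zinc. Calprotectin withholds both metals. If both are scarce, the parent stalls for lack of manganese and can look just as sick as the deletion.

1. Supplement the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to replace other essential metals. **Add MnCl₂ to give 25 µM in the well.** Residual traces provide the only zinc.

2. Divide the top calprotectin dose in µg/mL by 24 to get its manganese capacity in µM. Manganese must exceed this figure, which is about 17 µM at 400 µg/mL.

3. Combine four volumes of medium with one of calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂, spanning 0–400 µg/mL. The calcium promotes tight metal binding.

4. Dilute overnight cultures 1:20 in unsupplemented Chelex-treated RPMI for one hour to reduce metal carryover, then inoculate at 1:50.

5. Include control series with neither metal, 25 µM zinc alone, and both metals. An uptake mutant should lag with manganese alone and recover with zinc. Rescue alone proves little, because surplus zinc also fills calprotectin's manganese site.

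6. Examine the raw curves, since ratios can conceal poor growth. Divide each reading at 10–12 hours by that of the same strain and medium without calprotectin, and quote an IC50 only from a converged fit. Add minimal zinc only if a strain cannot grow in the manganese medium without calprotectin.

7. Confirm in rich medium with 10–25 µM TPEN, using zinc rescue and the complemented strain to link the defect to the metal and the gene.

This design rests on one mutant in another species, and results elsewhere are mixed, so pilot the doses, timing and manganese tolerance. Do not use it to assess manganese uptake or calprotectin's overall potency.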